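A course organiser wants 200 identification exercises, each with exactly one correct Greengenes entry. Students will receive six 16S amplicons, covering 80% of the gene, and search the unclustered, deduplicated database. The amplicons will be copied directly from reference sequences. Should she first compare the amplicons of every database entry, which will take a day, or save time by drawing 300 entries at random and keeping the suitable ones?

Base-calling errors need not concern her, since nothing passes through a sequencer.

Each exercise, however, shows an excerpt and asks for its only possible source. When a collection holds many almost identical versions, even a long excerpt often fits several, because their few differences lie outside it. Here the excerpt is the six amplicons, and the versions are related 16S genes. Drawing 300 assumes that two thirds will be suitable, and would leave her about 80 exercises short.

The rate is only about 40% for six regions, up from 21% for V4 alone. Adding regions removes many alternative answers while leaving most entries with at least one. Random sampling would need about 650 draws for 99% assurance at a cautious rate of 0.35, each checked against the whole database. She should spend the day: extract the amplicons without primers, group identical sets, and take 200 entries that amplify and share their group with no other.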